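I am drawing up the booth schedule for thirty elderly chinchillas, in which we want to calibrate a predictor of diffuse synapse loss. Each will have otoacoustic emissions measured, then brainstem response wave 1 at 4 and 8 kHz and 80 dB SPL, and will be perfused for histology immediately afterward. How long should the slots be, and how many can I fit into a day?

Further degeneration between recording and counting would be the standard objection, but immediate perfusion removes it. Before timing anything, though, I notice that our only neural measurement uses a very forceful input. Such inputs help to get past differences in sensitivity, but may also smooth over the injury being sought. These tones could draw on fibers far from the counted sites. A tight schedule would then leave us with a mediocre predictor and no animals to retest.

Mice with broad loss give better synapse predictions at 60 dB SPL than at 80 or from growth slopes, even when thresholds differ. The mechanism isn't established, and chinchillas hear over a different range, so I need to leave time to find out whether they behave similarly.

I'll budget for 60, 70 and 80 at both frequencies, which means at least triple the brainstem recording time. The animals with the weakest emissions will show how much extra averaging 60 needs, so I'll leave the first day loose and set the daily number from the slowest sessions. Every slot must yield all three amplitudes, for separate cross-validation against histology.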